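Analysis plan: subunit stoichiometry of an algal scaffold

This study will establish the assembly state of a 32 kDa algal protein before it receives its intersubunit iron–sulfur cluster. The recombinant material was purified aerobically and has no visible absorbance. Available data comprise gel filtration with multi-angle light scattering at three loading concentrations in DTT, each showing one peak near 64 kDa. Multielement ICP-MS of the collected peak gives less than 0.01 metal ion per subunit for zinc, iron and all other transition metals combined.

A solution mass counts the subunits in a particle without revealing what joins them. For proteins with a shared cysteine site, this matters when an unseen metal from expression or purification could be occupying the cluster's place. The apo state then has to be established through strong chelation, ligand mutation and cluster add-back.

A bridge of that kind requires one ion per dimer, or 0.5 per subunit. The dimer peak in this study contains less than a fiftieth of that amount, so metal cannot account for it. DTT addresses disulfides. We will therefore analyze the existing runs in the standard way.

For each run, we will calculate molar mass across the peak from the scattering and concentration signals, then divide by 32 kDa. We will check that the mass is level across the peak and steady between loadings. Ratios consistently close to two will be reported as an apo dimer, together with the buffer, concentration range and elemental data. The conclusion will apply to the purified protein in vitro.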